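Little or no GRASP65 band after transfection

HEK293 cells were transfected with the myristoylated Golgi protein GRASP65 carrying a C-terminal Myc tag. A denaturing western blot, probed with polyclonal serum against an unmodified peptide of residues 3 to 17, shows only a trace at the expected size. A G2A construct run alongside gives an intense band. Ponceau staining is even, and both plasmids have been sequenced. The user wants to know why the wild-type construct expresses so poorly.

Possible cause: Expression may be normal. Myristate can make a protein nearly undetectable to serum raised against the adjacent unmodified sequence, leaving a trace band that represents only molecules that escaped modification. Unfolding in SDS, using a polyclonal, and leaving Gly2 out of the immunogen do not ensure equal detection.

First action: Reprobe for Myc before changing the transfection. A strong Myc band in the wild-type lane shows that the protein was made and transferred, and that the serum is missing it. Longer exposures or heavier loading will not correct that bias.

To calibrate the serum, proceed as follows.

1. Produce matched standards by expressing the construct with and without N-myristoyltransferase. If you are limited to mammalian cells, use wild type and G2A.
2. Demonstrate myristoylation by intact mass, looking for an extra 210 Da, or by tritiated myristate labeling.
3. Titrate both standards on blots and detect with the serum and anti-Myc. An antibody to a distant region also works as the reference, as does a total-protein stain for purified material.
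4. Check whether your construct has palmitoylatable cysteines near the N-terminus. If it does, mutate them with and without G2A, because G2A alone usually removes both lipids while also changing a residue.
5. Take the serum-to-reference ratio of each band in the linear range, and divide it by that of the unmodified standard. Record this as r for the fully myristoylated standard and R for the sample.

Interpretation: When r is about one, the serum is suitable for total GRASP65. When r is about zero, it detects the unmyristoylated form, and totals must come from the reference. The unmodified fraction is (R − r)/(1 − r), assuming additive signals. Validate this with mixtures of known composition.

Cautions: If Myc is also absent, troubleshoot expression and draw no conclusion about the lipid. Support for masking comes from one antiserum, with no measured fold difference, so test each serum individually.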